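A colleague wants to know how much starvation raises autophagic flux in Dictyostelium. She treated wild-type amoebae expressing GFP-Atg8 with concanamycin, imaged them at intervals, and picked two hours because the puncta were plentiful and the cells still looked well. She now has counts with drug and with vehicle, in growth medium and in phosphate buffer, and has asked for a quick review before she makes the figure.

The figure should wait until the exposure has been tested in cells that cannot form autophagosomes. Concanamycin disturbs more than autophagy, and GFP-Atg8 can label aggregates and other membranes. Any such puncta added by the drug would be scored as flux, however well the amoebae look. I recommend this pilot.

1. Express the same reporter in a matched atg1 knockout. It must lack substantial residual autophagy for the test to work.
2. Give both strains drug or vehicle, in medium and in buffer. Image at 30, 60, 90 and 120 minutes, aiming for about 200 cells per group and time across three independent experiments. Track viability, because the knockout tolerates starvation poorly.
3. Load parallel cells overnight with FITC-dextran and TRITC-dextran. Compartments turn yellow as the drug neutralizes them.
4. For each strain, condition and time, calculate Δ, the mean puncta per cell with drug minus the mean with vehicle. Aggregates already present in the knockout do not matter, but a change in their number does.
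5. Take the minimum exposure as the time when lysosomes are impaired and wild-type Δ is reproducibly positive. Take the maximum as the time when knockout Δ leaves zero, or earlier if counts saturate or cells deteriorate.
6. Choose one time inside these limits for both conditions, even if inhibition is still incomplete. At that exact time, confirm that the confidence interval for knockout Δ excludes effects large enough to change the conclusion.

If no time qualifies, she should change the dose or drug. She should also check her result with a protease inhibitor cocktail, calibrated likewise.

The figure can then show log2(drug mean/vehicle mean) for each experiment, alongside Δ and both means, since a higher baseline shrinks the ratio. These values are relative, and the knockout cannot show whether concanamycin itself induces real autophagy.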